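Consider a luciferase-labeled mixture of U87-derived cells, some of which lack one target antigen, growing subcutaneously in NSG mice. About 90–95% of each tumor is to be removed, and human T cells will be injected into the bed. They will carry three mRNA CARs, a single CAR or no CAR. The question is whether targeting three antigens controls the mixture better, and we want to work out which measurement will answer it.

Tumor signal reflects growth, minus CAR-directed killing, minus CAR-independent loss. Remission records only whether the losses eventually win. In this system, unexpanded T cells without CARs clear most or all tumors within about a month. Every arm therefore approaches the same ceiling, regardless of antigen coverage.

The first step is to shrink the independent loss. Activate and expand all cells for about five days, adding mRNA the day before injection. Roughly half of controls still clear, so the two losses must also be separated in time.

With expanded cells given at surgery and on day 5, triple-CAR cells shrink tumors during days 2–8, while controls start regressing around day 8. Use that schedule, image repeatedly in that interval, and calculate for each day:

D = mean log signal in a CAR arm − mean log signal in same-donor mock mice.

A negative D, beyond that of an irrelevant-CAR arm, indicates targeted activity. Compare D between products.

Is this certain to work? You can rely on substantial background clearance, and early burden is a workable readout for the triple product. The window isn't established for other CARs, so your single-target arm might respond later. Rank the products using early D together with continued imaging for delayed responses and relapse.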